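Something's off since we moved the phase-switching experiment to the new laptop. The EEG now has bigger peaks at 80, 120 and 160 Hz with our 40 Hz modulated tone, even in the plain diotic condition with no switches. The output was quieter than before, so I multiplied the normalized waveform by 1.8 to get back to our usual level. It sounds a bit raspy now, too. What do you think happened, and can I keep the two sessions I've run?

You almost certainly clipped the audio. A waveform normalized to 1 now peaks at 1.8, and flattening those peaks causes the rasp and adds envelope harmonics at 80, 120 and 160 Hz.

Confirm by looking for flat tops in a loopback recording, and save it. Then keep peaks below about 0.9, recover the level with the hardware volume or a headphone amplifier, and recalibrate each ear. If the rasp persists, disable audio enhancements and try an external interface.

I'd rerun both sessions and keep the originals as pilots. Clipping changed the envelope and spectrum, so even the 40 Hz and switching responses aren't comparable with your earlier data, and filtering the EEG won't fix that. Have the script refuse any waveform exceeding ±1.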